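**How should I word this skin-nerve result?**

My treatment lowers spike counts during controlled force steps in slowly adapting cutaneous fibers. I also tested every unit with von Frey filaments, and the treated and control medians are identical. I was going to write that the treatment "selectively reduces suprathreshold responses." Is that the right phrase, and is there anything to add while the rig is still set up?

**Best answer**

Record the force at which each fiber first spikes during a continuous, feedback-controlled ramp. You need that number to justify "selectively."

Filaments only tell you which bracket a threshold falls in. If yours go from 4 to 6.8 mN, true thresholds of 4.2 and 6.5 both get logged as 6.8, although one is over 50% higher. Applying them by hand blurs things further, and both problems push you toward "no difference."

Try 10 mN per second up to 100 mN on the most responsive spot. Tune that in a few pilots, then leave the speed and probe tip alone. Keep nonresponders in the analysis as exceeding your top force, and run your sustained steps separately. For each fiber class, give the threshold ratio with a confidence interval, which must exclude any shift you would care about. Support for ramps being more sensitive is indirect, so collect filament values alongside and compare.

If you cannot record more, check whether fewer treated fibers respond to your weakest steps. Then write that firing fell, filaments detected no threshold change, and a threshold effect remains unresolved.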